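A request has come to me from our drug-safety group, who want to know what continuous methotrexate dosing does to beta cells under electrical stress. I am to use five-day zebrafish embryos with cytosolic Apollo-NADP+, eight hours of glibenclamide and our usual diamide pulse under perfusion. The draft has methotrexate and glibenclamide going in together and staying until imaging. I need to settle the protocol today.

I will add both drugs at time zero and leave them on for all eight hours, as drafted. Co-treatment causes trouble when the aim is to expose folate cycling's contribution in cells that have already adapted to stress. For that purpose I would give methotrexate in the final hour only, because longer exposure removes the plateau drop. But this group is asking about continuous dosing, so whatever happens over those hours belongs in the answer. A late dose would test an exposure they did not ask about.

I will compare 20 µM glibenclamide plus methotrexate with glibenclamide plus vehicle, using 10 to 15 staggered fish per group and the usual unstressed and unresponsive-sensor controls. Each trace will cover five minutes of baseline, five of 10 mM diamide and ten of washout. I will report absolute resting anisotropy, the diamide response, the plateau shift and the half-time of each fish's own recovery.

An unchanged plateau would describe sustained exposure, and I would not read it as showing that folate cycling is idle. The co-treatment schedule stands.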